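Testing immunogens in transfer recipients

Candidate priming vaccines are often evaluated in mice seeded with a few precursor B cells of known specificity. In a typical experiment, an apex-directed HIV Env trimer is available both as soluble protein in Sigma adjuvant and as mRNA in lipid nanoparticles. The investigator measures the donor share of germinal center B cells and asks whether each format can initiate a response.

A dose of soluble trimer that recruits rare precursors from the peritoneal cavity may recruit almost none from muscle. Standardizing on intramuscular injection can thus make a functional protein appear inert. To assess priming ability, administer 10 μg of adjuvanted protein intraperitoneally and analyze the spleen. Administer mRNA into the thigh and analyze inguinal nodes, comparing the regimens on day 13. Intramuscular protein belongs in an additional control group. Because support for this effect is limited to one trimer and one adjuvant in mice, new formulations should be piloted by both routes.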